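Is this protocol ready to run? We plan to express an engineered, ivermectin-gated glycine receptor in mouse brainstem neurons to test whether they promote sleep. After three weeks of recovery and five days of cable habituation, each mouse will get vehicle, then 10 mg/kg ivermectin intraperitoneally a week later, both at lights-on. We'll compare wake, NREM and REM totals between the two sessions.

Best answer: Not yet. Every animal that gets the drug also has the receptor, so you never see what the drug does without it. Whenever a treatment has another way of influencing the outcome, that influence is silently added to the target's account. Vascular physiologists face this when they inactivate sensory nerves with capsaicin. It also cuts the vessel wall's supply of the dilator nitric oxide, so the nerves seem responsible for more dilation than they are.

For you, the other influence is known from work with the GluCl channel. Ivermectin at 10 mg/kg can keep mice awake longer and reduce both NREM and REM sleep without any functional introduced channel. Changing receptors won't remove that, and it is exactly the result you'd read as success.

With GluCl, the useful range appears tight. A dose of 5 mg/kg works with no detectable disturbance in controls, while 2.5 mg/kg doesn't change sleep even with both subunits. Your receptor's range may differ. Prepare reporter-only mice with matching surgery, record a day of baseline and at least two days after each candidate dose, starting at 5 mg/kg, and discard doses that move any sleep state. Verify that the surviving dose silences your cells, then compare the ivermectin-minus-vehicle change between receptor and reporter groups.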